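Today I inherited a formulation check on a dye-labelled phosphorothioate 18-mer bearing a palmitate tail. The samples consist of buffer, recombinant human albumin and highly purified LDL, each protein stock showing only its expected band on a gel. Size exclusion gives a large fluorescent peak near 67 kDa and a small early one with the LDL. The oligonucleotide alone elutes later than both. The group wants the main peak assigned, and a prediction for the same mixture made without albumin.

Is there any reason to doubt that this peak is albumin? In plasma there would be. The phosphorothioate backbone binds other proteins of similar size, such as histidine-rich glycoprotein, and a scarce protein can carry a substantial share if its Kd is low enough. That is why a peak can stay at 60–80 kDa after albumin is gone.

These tubes, however, contain only recombinant albumin and clean LDL. Nothing else is available to carry the probe at that size, and the free oligonucleotide runs elsewhere. I will assign the main peak to albumin and integrate it as usual, with no search for other carriers.

Leaving albumin out makes LDL the only binder, so I expect the 67 kDa peak to disappear and the bound signal to run with LDL. With trace probe, the bound fraction should be about C/(C + Kd), where C is the concentration of LDL binding sites. The rest will be free. I will run that mixture, check recovery from the column, and report the assignment for this formulation.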